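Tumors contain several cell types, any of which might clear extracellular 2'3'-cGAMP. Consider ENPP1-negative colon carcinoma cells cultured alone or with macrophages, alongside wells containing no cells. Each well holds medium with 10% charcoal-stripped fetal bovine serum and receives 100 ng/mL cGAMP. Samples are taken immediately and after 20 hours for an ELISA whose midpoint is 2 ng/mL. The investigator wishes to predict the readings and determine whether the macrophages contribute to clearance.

A quick prediction of near-total loss in every well would credit the serum with an activity it may not have. Ordinary bovine serum hydrolyzes cGAMP, but stripped serum can fail to do so, although stripping is designed to extract small lipophilic compounds. The cell-free and carcinoma-only wells should therefore retain most of their dose. The mixed cultures may not, because macrophages can express ENPP1.

The dilution follows from this prediction. Dividing 100 ng/mL by the assay midpoint gives a fiftyfold dilution for initial and final samples alike. Mixed cultures should additionally be read at lower dilutions, such as fivefold and undiluted.

Recovery is the ratio of final to initial concentration, and the fraction lost to cells is 1 − (culture recovery / cell-free recovery). Loss confined to mixed cultures implicates macrophage ENPP1 if ordinary serum was washed away and an ENPP1 inhibitor restores recovery.

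Such stability has been described for only one commercial serum and remains unexplained. Near-complete recovery in the cell-free wells is what establishes it for the lot in use.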